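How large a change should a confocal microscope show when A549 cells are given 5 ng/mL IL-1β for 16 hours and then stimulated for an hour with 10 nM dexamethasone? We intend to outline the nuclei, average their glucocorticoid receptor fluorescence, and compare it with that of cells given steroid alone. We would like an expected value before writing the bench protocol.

Each nuclear reading comes from two consecutive incubations, and either can contain IL-1β. Write the mean intensity after steroid as N(p, c), where p is 1 if the cytokine is present overnight and c is 1 if it is present during the challenge. Otherwise each is 0.

The steroid-only reference is N(0, 0), so the score is

S(p, c) = 100 × N(p, c) / N(0, 0).

Now insert the known behaviour of these cells. Neither S(1, 0) nor S(0, 1) falls clearly below 100, although a small deficit may remain after washout. S(1, 1) is about 70. As a rough summary of that behaviour,

S ≈ 100 − 30 × p × c.

Because the two exposures multiply, omitting either removes the clear drop. An ordinary change into dexamethasone medium sets c to 0, and so makes active IL-1β appear inert.

The protocol must therefore set both to 1. Give all dishes identical medium changes, including vehicle and cytokine-only controls. Follow the 16-hour pretreatment with 10 nM dexamethasone plus 5 ng/mL IL-1β, and expect about 70 on that schedule alone.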